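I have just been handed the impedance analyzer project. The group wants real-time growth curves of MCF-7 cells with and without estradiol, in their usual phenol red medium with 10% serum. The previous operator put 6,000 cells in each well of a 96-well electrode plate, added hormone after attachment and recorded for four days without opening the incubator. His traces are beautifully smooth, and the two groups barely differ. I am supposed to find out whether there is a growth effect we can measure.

Those smooth traces remind me that nobody ever took the medium out. Breast cancer cells release factors that encourage their own growth and dampen their response to estradiol, and four undisturbed days would let these build up. I could blame background estrogen, but roughly 7 pM from serum, with little help from phenol red, is a poor reason to assume saturation.

It is tempting to protect the traces by spiking in hormone daily, using ten times more or topping up the wells. All of those leave the conditioned medium on the cells. I need to accept interruptions in the recording.

I will seed 1,000 cells in 100 µL, with a second set at the old density, and let them attach overnight. Each morning I will add 5 µL of 1 µM estradiol to 5 mL of fresh, warm medium to give 1 nM, and prepare a solvent-matched control. Then I will pause the instrument, empty a few wells at a time without touching the electrodes, and immediately run 100 µL down each wall. That happens at the first treatment and every 24 hours afterward, vehicle wells included. At both densities I will also leave some treated and vehicle wells unchanged.

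Handling disturbs impedance, so I will take readings just before a change is due, on days two and four. My response is (treated − blank)/(vehicle − blank), with cell-free blanks and the vehicle from the same density and schedule. I want a response that lasts while the cells are still subconfluent. If the refed controls grow more slowly, that is expected, but I will check that I have not aspirated them.

The evidence for this comes from one laboratory, mainly using short MTT assays. Impedance also reflects adhesion and shape, so I will count parallel wells before calling any difference growth.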